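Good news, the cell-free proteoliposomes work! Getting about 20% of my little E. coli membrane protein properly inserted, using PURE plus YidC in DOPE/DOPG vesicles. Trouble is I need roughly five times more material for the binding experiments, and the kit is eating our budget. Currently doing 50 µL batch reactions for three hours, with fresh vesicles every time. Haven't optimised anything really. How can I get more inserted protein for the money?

I'd first raise the inserted fraction using small reactions, then scale up in homemade S30 extract if needed. Doubling insertion is a reasonable hope, but fivefold will almost certainly need more synthesis too. Screen in 5 to 10 µL, scoring the amount of inserted protein per microlitre of kit.

1. Titrate the vesicles first, at about 0.5, 1, 2 and 4 mg/mL lipid, present from the start. Protein that misses a membrane tends to aggregate, although too many vesicles can inhibit translation.
2. Compare 25, 30 and 37 °C, sampling at three hours, six hours and overnight. Slower synthesis often lets insertion keep up. Try about 1, 3 and 10 nM template at the best temperature.
3. Try two or three times more YidC per lipid, and about 30% DOPG with or without 5 to 10% cardiolipin. Keep a YidC-free control. SRP and FtsY are worth adding only if your protein uses them.
4. If total synthesis is low, make the first few codons AT-rich to reduce mRNA structure around the start. This can help considerably and costs only primers.

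Measure total and inserted protein in the first screen. If more vesicles give more inserted product, keep working on the membranes. If insertion simply tracks synthesis, concentrate on expression.

The biggest saving is usually S30 extract in a dialysis format, with 10 to 20 volumes of feeding mix overnight at 30 °C. It brings chaperones and some native membrane, so recheck topology and background binding. Stay with PURE if you need a defined system.

Either way, float the vesicles before binding measurements to remove aggregates, and check recovery, since losses here can cancel your gains. Also test snap-frozen aliquots of one large YidC vesicle batch, briefly re-extruded after thawing, which could save you making them fresh.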